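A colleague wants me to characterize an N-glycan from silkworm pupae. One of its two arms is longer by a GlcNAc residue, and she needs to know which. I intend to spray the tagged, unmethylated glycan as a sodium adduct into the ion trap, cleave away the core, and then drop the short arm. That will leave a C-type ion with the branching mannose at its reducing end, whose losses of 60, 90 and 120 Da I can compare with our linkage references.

My proposed sequence takes an arm off last, and that deserves attention. In a sodiated branched glycan, removing the 3-arm last can make a 1→6 fragment lose 90 Da more readily than 60 Da, shifting the three losses from around 5:3.5:1 to around 4:6:1. Simply choosing the biggest peak would then place the GlcNAc on the wrong side. Whether this insect glycan behaves that way is not established, so I should acquire both orders.

I will keep the planned experiment and add one in which the short arm leaves before the core, using the same settings for the final fragmentation. To report extension of the 3-arm, I want the 90 Da loss to exceed each of the others at least fivefold in both experiments. To report the 6-arm, I want approximately 4:6:1 from my original sequence and 5:3.5:1 from the added one.

Should neither description fit, I will tell her the arm is unassigned. My next steps will then be to search for co-isolated fragments of the same mass and calibrate with the monogalactosylated standards 6-G1 and 3-G1, before suggesting that she has two isomers.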